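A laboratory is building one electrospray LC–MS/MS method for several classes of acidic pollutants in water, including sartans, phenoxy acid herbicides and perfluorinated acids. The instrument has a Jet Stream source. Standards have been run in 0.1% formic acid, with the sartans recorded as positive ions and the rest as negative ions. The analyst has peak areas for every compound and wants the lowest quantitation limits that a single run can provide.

In the linear range, peak area is A = k × c, where c is concentration and k includes how efficiently the compound becomes the monitored ion. Because k depends on compound, eluent and source together, acidifying the eluent need not maximize [M+H]+.

At fixed concentration and injection volume, c cancels, so the gain is G = mean area with 1 mM ammonium fluoride / mean area with 0.1% formic acid. Expect G near ten for most sartans, well beyond a generic doubling or tripling. The herbicides and perfluorinated acids change by only about a third. It follows that the sartans should decide the additive, so start with fluoride and acquire both polarities.

The cancellation fails under saturation. Measure G with replicate 2 µL injections at 5–10 ng/mL, flushing well between additives and widening the windows for retention shifts. Do this for every compound, since the tenfold expectation has limited support and its mechanism is untested.

Finally, area says nothing about noise. Confirm that the weaker transition now reaches a signal-to-noise ratio of 10 at a lower concentration.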